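Can handling create a difference between two groups? In a binding assay, a shortened protein can decay during hours in cold cell extract while the full-length version survives, possibly through the cell's protein-shredding proteasome. The missing segment then seems necessary for binding. A proteasome inhibitor included from the start may guard against this.

Likewise, eggs refrigerated for weeks lose much of any metronidazole residue they contain, by an unknown route. A long-stored egg can test cleaner than a fresh one that began with just as much drug. In both cases, unequal loss before measurement passes for an original difference.

**Exercise**

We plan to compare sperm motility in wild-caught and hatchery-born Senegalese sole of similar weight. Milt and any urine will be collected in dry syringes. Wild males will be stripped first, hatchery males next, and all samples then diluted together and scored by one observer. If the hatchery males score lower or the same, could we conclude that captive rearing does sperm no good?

**Solution**

The samples spend unequal times unstabilised. Wherever material deteriorates while waiting, the longest-held group is underestimated most.

Here the wild samples correspond to the older eggs. Urine probably activates sperm prematurely by shifting osmolality and pH, and a few undiluted minutes reduce motility. A tie could therefore hide a wild advantage. Lower hatchery scores would run against the timing bias, but as with the two proteins, the groups might decay at different rates, perhaps because their urine content differs. Neither outcome cleanly measures the effect of rearing.

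Equal waits would not solve that, and discarding contaminated drops wastes usable sperm, since urine is nearly unavoidable. Instead, preload each syringe with modified Leibovitz extender at four times the expected yield, and draw all the milt directly into it. Subtract the preload to find milt volume, then top up to 4:1. Alternate the groups, and score each sample promptly at the same interval after collection.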